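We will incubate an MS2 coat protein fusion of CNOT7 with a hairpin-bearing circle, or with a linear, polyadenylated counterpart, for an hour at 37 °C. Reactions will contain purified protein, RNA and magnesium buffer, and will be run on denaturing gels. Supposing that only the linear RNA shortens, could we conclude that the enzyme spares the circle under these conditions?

Review: This interprets a tethered protein by its substrate preference, which can mislead when the protein has other machinery to call on. That is probably why, in cells, CNOT7 and DCP1A can cut synthetic-circle output by over 90%, and why inactive CNOT7 still represses. Effectors for cells must therefore be chosen by measured activity.

These tubes, however, hold no partners to recruit and no translation to block. Only CNOT7's own chemistry remains, and a 3′ exonuclease needs a free end. The shortened linear RNA would show that the enzyme was working, so the conclusion would be sound. Run the digestion and read the gel as proposed.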